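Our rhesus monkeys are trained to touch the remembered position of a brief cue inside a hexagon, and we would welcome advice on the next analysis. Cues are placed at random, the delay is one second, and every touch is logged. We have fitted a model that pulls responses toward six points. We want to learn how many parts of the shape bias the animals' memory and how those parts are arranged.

Your model has already answered the first question by assuming six. Whether you put the points in sectors or at vertices, it can overlook additional regions and bands along the sides.

Use touches as later cues so that weak biases compound. Start about 500 interleaved chains at random positions and run about 20 steps, continuing until the distribution is steady. Move the hexagon between cue and response to help separate shape-related bias from reaching habits. With few monkeys, run chains within each animal and compare maps before pooling. Insert random filler trials to check for carryover.

Estimate the endpoint density using Gaussian kernels near 0.025 of image size. Describe how strong and stretched each region is, and count peaks only if they withstand split halves and changes of width. Quote cue duration and width with the count. Also test whether nearby errors share a direction, because touches can accumulate simply where they are precise.

These settings come from human work and may not transfer to monkeys, so check convergence and within-chain spread in a pilot.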